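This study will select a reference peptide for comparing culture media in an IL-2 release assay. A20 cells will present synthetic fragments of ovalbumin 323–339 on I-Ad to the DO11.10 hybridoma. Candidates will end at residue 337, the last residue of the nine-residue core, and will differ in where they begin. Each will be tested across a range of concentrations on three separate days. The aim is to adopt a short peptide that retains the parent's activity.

**Reference.** The default will be native 325–337, which includes four residues before the core and retains full activity despite containing the overlapping 327–335 register. All candidates will have amidated C-termini and the same N-terminal chemistry.

**Rationale.** The conventional P-2 boundary, residue 327, will not serve as the baseline. In this system it sacrifices around sevenfold in potency and one-third of peak IL-2. Glycine replacements at 325 and 326 restore the peak but leave a three- to fourfold potency deficit, so a single saturating dose would wrongly pass them. A start at 326 has not been established as equivalent and must qualify like any other candidate.

**Estimation.** We will fit four-parameter logistic curves and divide each candidate's EC50 and plateau by those of the same day's reference. Ratios will be summarized as geometric means with confidence intervals. Differences will be reported as changes in stimulation, since these curves do not measure MHC dissociation.

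**Decision.** A shorter peptide must show an EC50 no higher and a plateau no lower than the reference's. If it fails either requirement, or the result is inconclusive, we will adopt 325–337.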